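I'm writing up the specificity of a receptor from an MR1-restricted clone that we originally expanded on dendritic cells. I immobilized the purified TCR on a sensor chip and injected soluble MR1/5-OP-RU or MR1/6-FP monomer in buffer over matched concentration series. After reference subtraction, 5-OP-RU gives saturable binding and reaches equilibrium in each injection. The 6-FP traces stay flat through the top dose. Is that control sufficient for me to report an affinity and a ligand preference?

A binding trace from purified proteins reflects their direct interaction, with no cellular uptake or ligand transfer involved. High-dose MR1/6-FP becomes a concern in activation assays containing dendritic cells, where it can stimulate despite being inactive on a plate, an effect so far limited to one clone. Your dendritic cells were used only to grow the original clone. The chip sees protein and buffer, so your control is sufficient.

Subtract buffer-only injections from the referenced traces, and read the equilibrium response at each concentration C. Fit the 5-OP-RU values to R = Rmax × C/(KD + C), where Rmax is the saturating response and KD is the dissociation constant. Check that the residuals show no trend and that a repeated injection gives the same signal. Report KD with its uncertainty and the run temperature.

Show the 6-FP traces on the same scale, and describe them as having no detectable binding up to your highest concentration. You can then state that the receptor prefers MR1/5-OP-RU without adding any cell-based controls.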